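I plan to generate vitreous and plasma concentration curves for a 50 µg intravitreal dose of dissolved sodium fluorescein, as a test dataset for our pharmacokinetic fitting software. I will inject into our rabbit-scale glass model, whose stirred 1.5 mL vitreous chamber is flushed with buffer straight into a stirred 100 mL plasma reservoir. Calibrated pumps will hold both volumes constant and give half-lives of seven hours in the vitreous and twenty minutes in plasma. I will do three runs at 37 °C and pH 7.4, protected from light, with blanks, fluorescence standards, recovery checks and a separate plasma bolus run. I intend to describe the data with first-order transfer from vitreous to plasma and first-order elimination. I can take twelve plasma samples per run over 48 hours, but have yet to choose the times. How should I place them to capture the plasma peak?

The half-lives give rate constants of 0.099 per hour for transfer and 2.08 per hour for elimination. The peak time is the natural log of their ratio divided by their difference, which is 3.04 over 1.98, or about 92 minutes. Because elimination is the faster process, it governs the rise, and the tail will show the seven-hour vitreous half-life. The separate bolus run will settle which constant belongs to which chamber.

Could the fluorescein be held up on the way? The vitreous flow is only about 2.5 µL per minute, so a long connecting line would add a real delay, but my chamber empties straight into the reservoir. Both are stirred, and there is no gel to diffuse through. In a rabbit I would have to consider protein binding and conversion to the glucuronide, but glass and buffer provide neither proteins nor enzymes. The dye is already dissolved and is anionic at pH 7.4, so it should have little tendency to stick to glass, and the recovery checks would expose any loss. Fixed pH and light protection should keep its fluorescence stable. I expect essentially all of it to leave through the reservoir outflow, as the model assumes.

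The predicted peak is about 20 ng/mL, falling to about 2.3 ng/mL at 24 hours and 0.2 ng/mL at 48 hours. Those plasma levels are far too low for self-quenching, and my standards will show whether the last is quantifiable. The peak is also broad, staying within roughly five percent of its maximum from one hour to two and a half hours. Crowding samples around 92 minutes would therefore add little, whereas points on the rise and both shoulders will locate it well. A ten percent error in the elimination rate would shift it by only about seven minutes.

I am confident that the simple model suits this apparatus, so I will sample at 10, 20, 40, 60, 90, 120 and 180 minutes, then at 6, 12, 24, 36 and 48 hours. That puts three points on the rise, four across the peak and five on the decline. I will go ahead with that schedule in all three runs.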